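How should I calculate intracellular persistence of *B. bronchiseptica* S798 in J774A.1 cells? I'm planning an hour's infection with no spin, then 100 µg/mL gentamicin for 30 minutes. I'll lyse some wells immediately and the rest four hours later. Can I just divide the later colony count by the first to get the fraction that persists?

You can if your starting count is really intracellular. Expect only about 0.01% of input, so a handful of outside survivors could inflate the denominator. Killing all free S798 that fast takes around 1 mg/mL, an anecdotal number you should verify.

Try 0, 0.1, 0.3 and 1 mg/mL on your whole inoculum in macrophage-free assay medium for 30 minutes. Wash, plate everything, and confirm that the drug-free sample grows. Use the lowest colony-free dose, and calculate persistence only if lactate dehydrogenase release stays near uninfected controls at both times, since leaking cells admit gentamicin.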